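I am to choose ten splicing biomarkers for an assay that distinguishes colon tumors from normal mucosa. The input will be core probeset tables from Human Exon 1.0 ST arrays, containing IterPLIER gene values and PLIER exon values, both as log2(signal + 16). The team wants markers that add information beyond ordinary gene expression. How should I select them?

The gene table uses IterPLIER while the exon table uses PLIER, so my markers could be expression changes in disguise. In colon comparisons, that pairing calls about 90% of significant exons skipped in up-regulated genes and about 95% included in down-regulated ones.

I will request the raw files and rerun both levels with RMA, offset-free. Exon change minus gene change should then show almost no correlation with gene change, and calls should be roughly balanced in either gene direction. Once I have verified that, I will choose ten markers that hold up by RT-PCR.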